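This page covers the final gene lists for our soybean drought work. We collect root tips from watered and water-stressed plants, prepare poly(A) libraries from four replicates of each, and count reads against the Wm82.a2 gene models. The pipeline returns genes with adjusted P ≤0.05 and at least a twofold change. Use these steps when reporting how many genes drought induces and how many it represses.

1. Flag models matching nuclear or organellar rRNA, starting at 90% identity over 100 bases. Wm82.a2 lists dozens of ribosomal DNA (rDNA) segments as genes, and their descriptions may not reveal this. Unequal rRNA carryover can push them through our filters together, supplying as much as a third of one direction.

2. Calculate f, rRNA reads divided by total reads, counting each read once. Plot it by treatment and extraction batch, because poly(A) selection leaves variable residue. Flagged models should shift by roughly the between-treatment ratio of f/(1−f).

3. Remove flagged models, keep one entry per locus, then normalize and test again, so rRNA cannot influence scaling. Retain ribosomal protein genes as their own category, since they make real mRNAs.

4. Report induced and repressed totals with and without rDNA models before interpreting either, because one rRNA difference can resemble dozens of responses.

5. Inspect remaining hits that follow f within a treatment. They may be overlooked rDNA or preparation effects.

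These precautions rest on limited evidence and are unbenchmarked; step 4 shows whether they matter here. Claiming that drought changes rRNA itself requires assaying unselected RNA.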